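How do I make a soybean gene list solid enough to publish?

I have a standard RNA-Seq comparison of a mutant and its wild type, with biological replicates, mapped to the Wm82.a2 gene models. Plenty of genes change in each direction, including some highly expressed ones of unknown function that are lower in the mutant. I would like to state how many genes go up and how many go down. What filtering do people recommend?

Most people start by tightening the P value and fold change, adding an abundance floor and dropping splice variants. All of that can leave one false signal intact. Dozens of Wm82.a2 "genes" are pieces of ribosomal DNA, and they collect leftover rRNA reads. When one group has less rRNA, they fall as a block, with strong counts and small P values. Your abundant unknowns are worth checking.

Search your transcripts against nuclear, plastid and mitochondrial rRNA sequences. Mark matches of about 90% identity or better over 100 bases, and look at near misses by hand. Drop those models, repeat normalization and testing, and publish the up and down counts both with and without them. One direction could shrink by a quarter or more. Ribosomal protein genes stay in, as a separate category.

This advice rests on limited evidence, so see whether it applies by plotting each library's share of rRNA reads by genotype and extraction batch. Small, even shares mean your totals should barely move.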